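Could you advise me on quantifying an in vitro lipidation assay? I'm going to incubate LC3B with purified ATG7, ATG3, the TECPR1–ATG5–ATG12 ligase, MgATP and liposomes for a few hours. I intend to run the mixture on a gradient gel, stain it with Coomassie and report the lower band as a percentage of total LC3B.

That percentage would overstate lipidation, because ATG7 and ATP also make soluble LC3B that runs with LC3B-II. Include a no-ATG3 control, since omitting ATP removes both forms and hides the overlap.

If that control shows the overlapping band, pellet the liposomes before adding sample buffer. Remove all the supernatant and run equal proportions of both fractions. Calculate 100 × fast pellet band / all LC3B in both fractions, subtract the no-ATG3 percentage obtained the same way, and report the difference.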